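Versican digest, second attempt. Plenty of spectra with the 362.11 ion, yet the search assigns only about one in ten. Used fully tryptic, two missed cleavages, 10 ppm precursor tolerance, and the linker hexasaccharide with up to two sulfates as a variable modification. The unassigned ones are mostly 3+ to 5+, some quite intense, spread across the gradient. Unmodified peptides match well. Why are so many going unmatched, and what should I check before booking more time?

The search is probably too narrow, since abundant 362.11 indicates that enrichment and lyase treatment worked. Check these in the existing data:

1. The glycan may be scored incorrectly. HCD strips it off, while an ordinary variable modification expects it to stay on the fragments. Use Byonic or MSFragger's labile mode, allowing bare peptide fragments.

2. The peptides may fall outside your rules. Versican has long, acidic tryptic peptides and is cleaved by endogenous proteases. Search a small database semi-tryptically, with three or four missed cleavages, a higher mass limit and two glycans per peptide.

3. The glycan list may be too short. Add sialic acid (291.095), fucose (146.058), extra disaccharides (379.111) and nearby mucin-type glycans. Allow up to three sulfates plus one per extra disaccharide, since precursors can keep their sulfates in gentle positive-mode spray even when the HCD fragments show none. An ion at 380.12 alongside 362.11 suggests these longer stubs. Include phosphate (79.966), which can pass as sulfate at your tolerance.

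4. Precursor masses may be misassigned. Allow isotope errors up to +3, common for large ions, and check for ammonium or sodium adducts.

The quickest test is to inspect ten intense unmatched spectra, identify the peptide from its b and y ions, and subtract its mass from the precursor. A listed glycan mass points to scoring or cleavage rules, while any other remainder shows what to add. An open search automates this.

Book more time only if backbone fragments are scarce. In that case, add Glu-C to shorten the peptides and use stepped HCD around 20, 30 and 40.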